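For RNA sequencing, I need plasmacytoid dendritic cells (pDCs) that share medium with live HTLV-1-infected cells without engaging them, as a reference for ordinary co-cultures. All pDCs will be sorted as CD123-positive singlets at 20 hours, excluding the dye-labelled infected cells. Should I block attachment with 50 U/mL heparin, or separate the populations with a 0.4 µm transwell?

**Best answer:** Contaminating T-cell RNA is the obvious worry, but your sort already addresses it. The choice turns on whether a dissolved competitor can keep a cell away from virus stored in another cell's adhesive coating.

Particles within such a coating are probably inaccessible, and a competitor with many binding sites along its length may glue the two surfaces together.

With heparin between viral biofilm and pDC, your "unengaged" reference could be your most stimulated sample. Contact-induced interferon genes would then appear to be repressed by contact.

Take the transwell. Although the evidence is sparse, heparin at your dose increases pDC conjugates and interferon with intact infected cells. Transmission doesn't detectably change, so an infectivity check wouldn't reveal the extra stimulation. Before sequencing, measure interferon at 20–24 hours in mixed and separated cultures from the same donor. It should be low across the membrane, while a soluble TLR7 agonist should still activate the separated pDCs.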